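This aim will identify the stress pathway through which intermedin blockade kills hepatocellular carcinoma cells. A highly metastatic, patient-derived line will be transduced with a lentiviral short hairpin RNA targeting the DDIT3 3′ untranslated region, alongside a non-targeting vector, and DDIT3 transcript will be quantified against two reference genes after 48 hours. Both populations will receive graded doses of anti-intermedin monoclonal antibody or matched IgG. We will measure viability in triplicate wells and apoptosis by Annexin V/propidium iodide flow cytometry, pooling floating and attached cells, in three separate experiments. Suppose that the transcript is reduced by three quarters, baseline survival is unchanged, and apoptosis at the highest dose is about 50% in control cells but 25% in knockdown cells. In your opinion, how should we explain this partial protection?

Apoptosis falls by half when the transcript falls by three quarters, and I wouldn't expect those numbers to match. DDIT3 encodes CHOP, which is strongly induced by stress, so I first wonder how much remains during treatment. A quarter of an induced level could still push some cells into apoptosis, and a transduced population may include cells with little knockdown. That could plausibly account for all the remaining death above the IgG background, so I can't infer a second pathway from it.

Could the hairpin be protecting cells by silencing something else? A non-targeting vector doesn't control for its particular seed sequence. However, an unintended target would have to halve antibody-induced apoptosis while leaving baseline survival unchanged. That is possible, but less likely than an effect of the well-established pro-apoptotic gene that has demonstrably been reduced. Pooling floating and attached cells also makes selective loss of dead cells an unlikely explanation. Because the hairpin targets the 3′ untranslated region, I can confirm specificity by restoring the coding sequence alone, preferably inducibly and near physiological levels.

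I also ask how far this identifies the upstream stress. CHOP is associated with endoplasmic reticulum stress, but amino acid limitation, oxidative stress and other signals induce it too. Naming the trigger would need evidence such as PERK activation and XBP1 splicing.

I would explain the result as showing that DDIT3 contributes substantially to apoptosis after intermedin blockade, with incomplete knockdown the simplest reason for partial protection and parallel death routes still possible. I wouldn't say that exactly half the killing depends on it. I would measure CHOP protein during antibody treatment, perform the rescue, and then test a knockout. Near-complete protection would implicate residual CHOP, whereas persistent killing would establish a DDIT3-independent component.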